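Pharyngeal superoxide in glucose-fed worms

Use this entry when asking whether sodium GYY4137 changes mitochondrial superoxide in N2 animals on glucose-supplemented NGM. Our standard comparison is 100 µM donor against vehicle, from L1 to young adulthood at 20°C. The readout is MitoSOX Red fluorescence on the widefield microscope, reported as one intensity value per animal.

1. Keep MitoSOX off the treatment plates. GYY4137 can quench it there, producing faint worms that falsely suggest superoxide suppression.
2. Check the reagents without worms, because the evidence for quenching is limited. Compare vehicle and donor, each with and without dye, on seeded plates and in buffer with xanthine and xanthine oxidase. Divide the blank-subtracted donor signal by the blank-subtracted vehicle signal. Ratios consistently under one indicate interference.
3. Wash the adults three times in M9 to remove external donor. Include controls exposed briefly just before washing, which reveal carryover but cannot rule out internalized donor.
4. Stain in darkness on identical donor-free plates containing 10 µM MitoSOX by total plate volume. Pilot this unvalidated procedure for the shortest time giving clear vehicle signal, since treatment effects may fade.
5. Allow one hour on seeded plates lacking both reagents so that gut dye clears.
6. Measure terminal bulbs in raw images taken at fixed settings, so that intensities are comparable.
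7. Check decreases against membrane potential and an independent redox sensor, because poor uptake or probe failure also dims worms.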